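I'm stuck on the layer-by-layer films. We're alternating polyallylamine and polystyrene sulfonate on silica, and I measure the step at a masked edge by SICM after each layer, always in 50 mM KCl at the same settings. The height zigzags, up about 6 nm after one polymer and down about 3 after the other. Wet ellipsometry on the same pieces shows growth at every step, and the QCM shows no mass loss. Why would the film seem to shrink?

The film is almost certainly growing, and the zigzag is most likely a surface charge artefact. SICM infers height from current, which near a surface also depends on its charge. Your top layer switches between positive and negative while the silica stays negative, so the height error alternates. Your numbers fit about 3 nm of growth per bilayer with an alternating offset of 4 to 5 nm.

The quickest test is to scan the same edge at equal positive and negative bias, once for each terminating polymer. A charge artefact should change markedly or reverse, especially with polyallylamine on top. Real swelling and collapse would ignore polarity, and your ellipsometry already argues against that.

For better heights, use the lowest bias that gives stable feedback, perhaps 50 to 100 mV, and a current drop of 0.5 to 1% to keep the pipette farther away. Don't rely on averaging the two polarities. The pipette stops farthest from a nearly neutral surface and closer for either sign of charge, so strongly charged surfaces still look too low. Raising the KCl to 150 mM or more helps but can leave nanometres of error, and check by ellipsometry that it doesn't swell the film.

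For a growth curve, use the increments between successive polystyrene sulfonate terminated steps. The offset cancels if their charge is the same, which may not hold for the first few layers, so compare with ellipsometry. Each height still includes an offset, because the polymer and silica can differ in charge density. Make sure the reference strip is really bare, since stray polyallylamine changes its charge. If you need each layer's absolute thickness, use gentle AFM in liquid across a fresh scratch.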